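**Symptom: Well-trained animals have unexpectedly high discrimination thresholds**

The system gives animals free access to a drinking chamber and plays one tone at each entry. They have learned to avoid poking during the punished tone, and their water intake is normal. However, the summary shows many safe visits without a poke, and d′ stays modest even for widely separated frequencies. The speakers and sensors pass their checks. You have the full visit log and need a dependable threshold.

**Likely cause:** Freely moving animals often pop in and out without trying to drink, and the software records each pass as a withheld response. False alarms rise and d′ falls.

**Remedy:** Graph how long safe visits last, preferably before conditioning. If very short, nearly pokeless visits form their own peak, set one duration limit just above it. Discard everything below that limit for either tone, poked or not, and recompute. Otherwise, leave the data unfiltered. Present both versions of the threshold, since a rapid departure can also be true avoidance.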